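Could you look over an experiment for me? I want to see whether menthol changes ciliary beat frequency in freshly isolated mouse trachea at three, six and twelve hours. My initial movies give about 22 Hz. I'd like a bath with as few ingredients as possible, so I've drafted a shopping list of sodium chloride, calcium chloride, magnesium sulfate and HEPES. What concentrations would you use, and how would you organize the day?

Your list misses the two additions that keep cilia going, which are potassium and glucose. Potassium covers the first couple of hours, and glucose prevents the slowing that follows. Beating itself doesn't need added calcium, magnesium or HEPES. Include calcium or buffer only if the menthol response you want to study depends on external calcium or controlled pH, and then use it in every dish.

For one liter, weigh out 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM). Dissect straight into it, never into cold saline, and hold at 37.5 °C in room air.

Split each trachea between menthol and vehicle, and film both at every time point. Your 22 Hz will probably creep to around 30 unaided, so a before-and-after comparison would wrongly credit menthol. Also count beating cells and follow 1 µm beads, because frequency alone can hide damage.

The recipe hasn't been widely tested. Spend one day checking frequency, flow, viability and pH against L-15 plus 10% fetal bovine serum, and don't go past twelve hours.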